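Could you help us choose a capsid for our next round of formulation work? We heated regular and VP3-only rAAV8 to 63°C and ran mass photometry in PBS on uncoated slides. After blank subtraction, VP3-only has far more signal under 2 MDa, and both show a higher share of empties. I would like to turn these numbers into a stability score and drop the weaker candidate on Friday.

Hold the ranking, because your score could simply reward stickiness. Heated regular capsids stay on glass, whereas VP3-only capsids keep leaving, apparently generating small false events that blanks cannot capture. Re-export everything with negative masses, including unheated controls. Calculate departures/(landings + departures) in mirrored capsid windows, and distrust low-mass signal that follows this ratio on both sides of zero. Score only fragments confirmed by sedimentation velocity and DNA peaks confirmed by nuclease. Leave empties out until an internal standard or verified empty-free stock separates ejection from preferential loss of full capsids.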